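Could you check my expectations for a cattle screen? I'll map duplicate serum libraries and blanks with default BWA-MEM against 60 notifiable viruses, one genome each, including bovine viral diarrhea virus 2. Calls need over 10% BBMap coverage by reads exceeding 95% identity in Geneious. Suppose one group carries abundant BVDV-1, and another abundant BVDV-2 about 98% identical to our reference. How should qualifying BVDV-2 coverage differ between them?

The comparison turns on how far each virus sits from your BVDV-2 reference. Assuming BVDV-1 isn't in the panel, its reads have no correct target, and default BWA-MEM will place some on BVDV-2. Blanks won't cancel this, because they lack the abundant related RNA that causes it.

However, mapping is only the first hurdle. The two species share roughly 70% nucleotide identity, while a call requires more than about 1,230 bases of a 12.3 kb genome to be covered by reads above 95% identity. A 150-base read can carry at most seven mismatches, whereas a typical BVDV-1 read would carry around 45. Conserved patches, particularly in the 5′ untranslated region, might let a few through, but that whole region is only about 3% of the genome. Greater abundance mostly piles more reads onto the same patches.

Soft clipping could make identity look better than it is, since a short matching segment may be scored without its divergent flanks. Even so, you would need dozens of separate, nearly perfect segments of 30 to 50 bases to reach 10%, which is unlikely at this divergence. Just make sure BBMap coverage is calculated from the identity-filtered reads, as unfiltered coverage could be much higher.

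The true BVDV-2 reads also differ from the reference, so the filter could cost you some sensitivity. At 98% identity, though, a 150-base read averages three mismatches, and the great majority will pass with ordinary sequencing quality. Variable regions such as E2 may dip or leave small gaps, which is far short of losing nine-tenths of the genome.

I'd expect a clear separation. The BVDV-2 group should give near-complete qualifying coverage, roughly 90% or more, and be called in both libraries. The BVDV-1 group should give zero to a few percent, confined to conserved patches, and remain negative for BVDV-2.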